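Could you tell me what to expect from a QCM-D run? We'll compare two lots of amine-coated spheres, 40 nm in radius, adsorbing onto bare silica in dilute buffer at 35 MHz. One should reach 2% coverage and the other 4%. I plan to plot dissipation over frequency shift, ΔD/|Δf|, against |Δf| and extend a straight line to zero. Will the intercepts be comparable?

You're relying on a ratio across different amounts of binding, so it matters whether its two signals become proportional as the surface empties. If they never do within the measurable range, an intercept just reflects where you fitted.

That happens when particles are held above the sensor on linkers. They interact through the liquid even when sparse, the ratio varies as |Δf|^−0.15, and the sample that binds more looks less dissipative.

Your spheres, however, sit on the silica itself, with no linker to hold them clear. For directly adsorbed particles, linear extrapolation at low coverage is appropriate, and both lots stay below the roughly 5% at which |Δf| turns nonlinear.

Expect approximately straight plots with comparable intercepts. Zero the signals before adsorption, fit the points that clear the noise, and report each intercept as that lot's zero-coverage acoustic ratio.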